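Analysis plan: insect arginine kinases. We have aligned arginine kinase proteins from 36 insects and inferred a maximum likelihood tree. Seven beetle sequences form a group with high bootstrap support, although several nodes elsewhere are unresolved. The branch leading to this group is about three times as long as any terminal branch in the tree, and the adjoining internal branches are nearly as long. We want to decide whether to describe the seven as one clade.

Where internodes are short, faster lineages can attract each other, leaving the least diverged sequences grouped by ancestral residues with strong support. That situation calls for ranking divergence independently of the tree, repeatedly removing the fastest sequences, and asking whether rank predicts the group. Here the stem far exceeds every terminal branch, so the group rests on many changes of its own. We will therefore run the usual checks with alternative substitution models and taxon samples, and report the clade if it holds.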